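A microbiologist naturally assumes that mutating a small RNA breaks one contact with its messenger. But the same bases may pair at two sites, so repairing one can fail to restore regulation, hiding a real interaction.

Similarly, mutations intended to stop the protein ATG2A passing lipids between membranes may also weaken its ability to hold those membranes together, overstating the need for transfer. In both cases, the altered part has an overlooked second job.

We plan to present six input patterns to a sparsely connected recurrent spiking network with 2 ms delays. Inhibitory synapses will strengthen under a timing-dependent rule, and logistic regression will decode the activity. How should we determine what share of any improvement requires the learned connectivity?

Removing that connectivity means altering parts with several jobs, which invites counting several losses as one.

- The obvious tool, shuffling weights, matches either mutation.
- The learned pattern matches the intended contact, or lipid transfer.
- Inhibition fitted to each neuron matches the second contact, or membrane holding.

Losing that fit probably destabilises firing, so a collapse after shuffling would overstate the need for learned connectivity.

Instead, draw never-trained weights from the initial distribution and scale inhibition to the trained network's final excitation/inhibition balance. Turn plasticity off, confirm comparable firing statistics and refit the decoder. This can recover nearly the entire improvement. Divide the trained network's remaining advantage by its total gain to estimate the share left for connectivity.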